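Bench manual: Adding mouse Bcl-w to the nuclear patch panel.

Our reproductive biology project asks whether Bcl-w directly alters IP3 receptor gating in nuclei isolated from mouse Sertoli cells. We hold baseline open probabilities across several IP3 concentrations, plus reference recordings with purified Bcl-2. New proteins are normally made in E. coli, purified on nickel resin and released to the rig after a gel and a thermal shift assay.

1. Keep Bcl-w's hydrophobic tail, because relatives cannot predict whether it is dispensable. Purified Bcl-2 inhibits IP3R1 without its anchor, whereas Bcl-xL, on slender evidence, does not.
2. Check every batch by intact mass spectrometry. Bacteria can shorten tails while leaving N-terminal tags attached.
3. Titrate the batch against dye-filled liposomes with 100 nM Bax and 20 nM cBid, looking for reduced leakage. Thermal shifts cannot replace this, since truncation can raise stability while removing activity.
4. Patch complete and tailless versions side by side, and adopt the shorter only if they match.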